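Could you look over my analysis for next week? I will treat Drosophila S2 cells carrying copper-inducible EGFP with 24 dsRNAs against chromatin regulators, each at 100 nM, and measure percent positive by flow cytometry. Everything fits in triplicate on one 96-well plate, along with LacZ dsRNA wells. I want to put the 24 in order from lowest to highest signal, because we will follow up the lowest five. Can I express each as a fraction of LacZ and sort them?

Yes, that will give you the right order.

The thing to consider with this setup is that a control such as LacZ dsRNA can itself reduce inducible EGFP expression in fly cells at about your dose. That causes trouble when someone takes a match to LacZ as evidence that a dsRNA leaves expression alone, since both could be well below untreated cells. Such a claim needs the control checked against untreated cells and an independent dsRNA.

You are asking only for an order within one plate. All 24 values will be divided by the same positive number, so a low LacZ value would raise every ratio by the same factor. The same five dsRNAs would come last, and you need no extra controls to identify them.

Induce all wells together and apply one EGFP gate throughout. Average the three wells for each dsRNA, divide by the mean of the LacZ wells, and label the result "relative to LacZ". Sort in ascending order, show the replicate spread, and take the lowest five forward.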